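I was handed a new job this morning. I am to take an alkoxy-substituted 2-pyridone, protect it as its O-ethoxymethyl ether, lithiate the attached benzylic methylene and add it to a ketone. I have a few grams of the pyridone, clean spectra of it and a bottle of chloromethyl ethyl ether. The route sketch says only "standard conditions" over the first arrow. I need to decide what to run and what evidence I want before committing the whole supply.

My reflex would be silver carbonate in a non-polar solvent, but that rule comes from ordinary alkyl halides. With this reagent, silver can give nothing but the N-isomer, and benzene or dichloromethane can favour nitrogen too. Oxocarbenium character might explain it, though that is unproven. I will leave out the silver and use DMF, hoping for a severalfold preference for oxygen. The evidence is narrow, so I will try a small portion first.

1. I will dissolve it in dry DMF at about 0.3 M.
2. In the hood, I will add 2 equivalents of DIPEA, followed by 3 equivalents of chloromethyl ethyl ether, which is volatile and carcinogenic.
3. After about 3 hours at room temperature, I will add water, extract with ethyl acetate and measure the crude isomer ratio by NMR.
4. I will separate the products on silica, beginning with 9:1 hexanes/ethyl acetate.
5. I will assign each before going further. Their masses match, and both may have a singlet near 5.7 ppm, so I need that methylene's carbon shift. About 91 ppm means oxygen, while 71–78 ppm points to nitrogen. HMBC cross-peaks to both carbons beside nitrogen would confirm the N-isomer.
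6. If the ratio is poor, I will change solvent polarity first. I could also protect an earlier aldehyde intermediate, since the O-ether tolerates reduction, bromide formation and Suzuki coupling.
7. I will stir the confirmed O-ether with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, add the ketone and allow 5 hours.

I must not be reassured by a wine-purple solution. The N-isomer can produce that colour without forming any adduct, so if I have that isomer, I should repeat the protection before adjusting the lithiation. Other rings, such as quinolones, may behave differently, and I will check both selectivity and addition whenever the ring changes.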